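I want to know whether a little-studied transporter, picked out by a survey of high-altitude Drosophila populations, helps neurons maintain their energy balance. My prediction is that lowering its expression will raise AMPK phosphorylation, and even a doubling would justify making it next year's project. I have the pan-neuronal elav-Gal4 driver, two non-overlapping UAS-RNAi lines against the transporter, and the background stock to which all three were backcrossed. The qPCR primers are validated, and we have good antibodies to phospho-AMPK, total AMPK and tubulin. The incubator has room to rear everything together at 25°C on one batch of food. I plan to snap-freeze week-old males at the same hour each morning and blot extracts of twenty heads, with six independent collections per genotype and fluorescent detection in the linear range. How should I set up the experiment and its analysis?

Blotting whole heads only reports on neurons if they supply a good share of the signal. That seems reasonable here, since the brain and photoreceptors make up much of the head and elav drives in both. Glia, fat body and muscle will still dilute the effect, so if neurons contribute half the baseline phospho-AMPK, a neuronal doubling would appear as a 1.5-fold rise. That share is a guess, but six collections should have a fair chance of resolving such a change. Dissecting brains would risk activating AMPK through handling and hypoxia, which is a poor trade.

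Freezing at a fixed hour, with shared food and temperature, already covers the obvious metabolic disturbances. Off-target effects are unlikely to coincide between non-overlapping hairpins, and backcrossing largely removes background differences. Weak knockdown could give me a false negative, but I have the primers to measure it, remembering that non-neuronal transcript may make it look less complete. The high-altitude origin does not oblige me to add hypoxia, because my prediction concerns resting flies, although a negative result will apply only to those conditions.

Before fixing the crosses, I should ask what the knockdown flies have that their parental controls lack. They have less transporter, but they are also the only flies actively expressing a hairpin. Any response to RNAi itself would appear in both lines, however convincing the qPCR.

That justifies another control, but cannot predict what it will show. Limited experimental evidence suggests that pan-neuronal hairpins can raise head phospho-AMPK roughly two- to threefold, even without a fly target. That could supply my entire doubling.

I will therefore obtain a GFP hairpin matched for vector, insertion site and background, and cross driver virgins to it and to both transporter lines. Driver-only and undriven flies stay in, and comparing GFP with driver-only will reveal any artifact. With all genotypes on each gel, I will analyse log phospho-AMPK over total AMPK, blocking by collection. The project goes ahead if both verified knockdowns approach double the GFP-hairpin level, with confidence intervals excluding no change.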